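You might read a strong, reproducible fluorescence signal as proof that two populations of membrane vesicles have fused extensively. Yet swap which population carries which probes, and the signal can shrink, possibly because some dye was crossing over without fusion.

In brain imaging, a cleaning program that starts randomly can beat its rival however you resample the participants. Run it on the same scans from another random start, and it may lose. In both cases, repetition leaves an influential choice untouched.

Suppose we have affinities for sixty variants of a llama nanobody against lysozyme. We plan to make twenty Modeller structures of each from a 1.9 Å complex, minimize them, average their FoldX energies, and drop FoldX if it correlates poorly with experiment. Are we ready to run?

Notice that all twenty repeats come from one source, and averaging cannot cancel an error they share. The model builder is our labelling arrangement, or our single random start, and we might discard FoldX for the builder's faults. Unlike the imagers, though, we need more than fresh seeds, which preserve a program's habits.

This benchmark tests builder and score together. With a conventional antibody, FoldX can correlate about twice as well on Rosetta structures as on Modeller's. That evidence is narrow, so for nanobodies it is a suspicion to check. Add twenty Rosetta models per variant, parent included, with identical template and minimization. Score both sets, compare them by bootstrapping over variants, and only then decide about FoldX.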